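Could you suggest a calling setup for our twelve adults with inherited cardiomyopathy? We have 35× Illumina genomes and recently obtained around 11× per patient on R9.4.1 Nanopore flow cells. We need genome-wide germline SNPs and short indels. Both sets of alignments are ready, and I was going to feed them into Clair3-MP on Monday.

Leave the Nanopore alignments out on Monday. Their unreliable repeat lengths can override sound Illumina evidence, doubling or tripling errors, particularly among indels, even if training covered your mixture.

1. Produce Illumina-only calls.
2. Since labs report differing outcomes, call a held-out truth genome at 35× and 11×, separately and jointly.
3. Compare 1 − F1 for SNPs and for indels, switching only if joint calling beats the better platform.
4. Revisit combining if a library falls below roughly 15× Illumina, or if duplicated genes justify raising Nanopore to 30×.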